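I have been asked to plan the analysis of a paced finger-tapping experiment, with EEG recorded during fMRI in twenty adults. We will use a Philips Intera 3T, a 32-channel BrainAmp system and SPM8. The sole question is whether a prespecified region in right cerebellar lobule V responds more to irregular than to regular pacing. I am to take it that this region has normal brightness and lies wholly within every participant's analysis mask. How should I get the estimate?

Images acquired with EEG can contain cortex so dark that SPM leaves it out of the analysis. The default rule requires a voxel to exceed 80% of the global mean throughout the run, and a voxel missing from one person is missing from the group. With our equipment this is known to happen over left parietal cortex, where an untested patch can pass for an inactive one.

That would matter if I were asking about parietal responses or describing the whole tapping network. I would then examine masks and mean images, and recover usable cortex by multiplying each person's normalised, smoothed volumes by the grand mean image divided by their own mean image, before refitting.

But my only region is cerebellar, normally bright and inside everybody's mask. Each of its voxels will be fitted to its own time series in all twenty people. A parietal hole cannot change those estimates, so rescaling has nothing to recover for this question.

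The ordinary steps will do.

1. I will realign the functional images, coregister them with the anatomy, normalise and smooth.
2. I will specify each first-level model with regular and irregular pacing regressors, convolved with the haemodynamic response, and include the motion parameters.
3. I will estimate the models with the default masking threshold.
4. I will form the contrast of irregular minus regular pacing for each person.
5. I will average that contrast over the prespecified region, giving one value per participant.
6. I will run a one-sample t-test on the twenty values and report the mean difference with its confidence interval.

In the methods I will state that the region was fully covered, and I will keep the conclusion to lobule V, since that is all I am asked about. I am going ahead with the standard pipeline on unrescaled images.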